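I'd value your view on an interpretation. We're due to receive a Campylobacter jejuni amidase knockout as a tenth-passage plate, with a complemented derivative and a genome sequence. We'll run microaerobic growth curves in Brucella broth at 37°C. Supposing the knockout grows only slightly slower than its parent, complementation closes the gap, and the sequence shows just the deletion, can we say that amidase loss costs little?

You would be inferring the immediate cost of a loss from a lineage that has long lived with it. Whatever accommodation cells make along the way gets silently subtracted from that cost.

Your plate will have had ten passages, and five can be enough for this knockout to lose much of its growth and chaining defect. The reason is unknown, and sequencing can reveal no suppressor at all. Complementation would explain your small gap without showing whether it was once large.

To claim anything about severity, you need minimally passaged isolates. Ask for independent stocks frozen at isolation, or rebuild the mutant. Assess them on plates first, since they may not grow in broth, then passage them ten times beside the parent and compare early with late. Failing that, write that a tenth-passage strain with no detected secondary mutations grows slightly slowly, and that its original defect may have been larger.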